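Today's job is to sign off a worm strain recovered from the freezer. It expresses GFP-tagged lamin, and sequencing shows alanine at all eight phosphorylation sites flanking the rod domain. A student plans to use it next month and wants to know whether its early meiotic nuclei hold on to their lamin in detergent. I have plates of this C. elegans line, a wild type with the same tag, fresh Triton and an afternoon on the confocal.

Could a simple extraction mislead me here? It does so when a mutant keeps some of the relevant sites. Their phosphorylation can be enough to let lamin wash out, even though its usual shift from rim to interior has failed. For such a strain I would need rim-to-interior ratios from unextracted gonads before calling it normal.

This line has none of the eight sites left, and detergent resistance is the very property the student needs. The ordinary assay answers the question.

I will dissect both strains, treat with 0.5% Triton X-100 in PBS for five minutes, fix in 2% formaldehyde for ten, wash, and image today. A few untreated gonads will show that the signal was there to begin with. Within each gonad, I will report early meiotic rim intensity as a percentage of mitotic rim intensity.

Wild type should lose its rims at meiotic entry and resist again by mid-pachytene. If it does, and the thawed line keeps its rims through that stretch, I will hand the strain over.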